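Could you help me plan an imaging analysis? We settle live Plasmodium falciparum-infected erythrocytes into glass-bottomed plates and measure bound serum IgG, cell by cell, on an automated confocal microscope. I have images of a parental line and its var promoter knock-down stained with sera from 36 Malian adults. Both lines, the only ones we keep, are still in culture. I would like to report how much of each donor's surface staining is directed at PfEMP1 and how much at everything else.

You will need another round of staining, with mildly trypsinized knock-down cells as the baseline. The knock-down appears to retain surface PfEMP1, which may account for about half of its staining. Assigning all of that staining to other antigens could double their share, whichever instrument you use. A matched knockout of the trafficking protein SBP1 would be preferable, but your lines can serve.

1. Choose the dose carefully. Trypsin generally cleaves PfEMP1 at 10 µg/mL, while RIFINs reportedly survive this and are cleaved at 1 mg/mL. Try 0, 5 and 10 µg/mL with a few reactive sera, looking for a plateau.
2. Divide stage-matched pigmented trophozoites of each line in two. Incubate for 15 minutes at 37 °C in PBS with or without TPCK-treated trypsin, normally 10 µg/mL. Add trypsin inhibitor and wash.
3. Stain all four preparations together with sera at 1:10, including malaria-naive controls, and image at identical, unsaturated settings.
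4. Subtract the geometric mean intensity of uninfected cells from that of infected cells. Retain donors whose mock parental signal exceeds the naive mean plus three standard deviations, then subtract each preparation's naive mean.
5. Label mock parental P, mock knock-down K and digested knock-down T. **Report (P − T)/P for PfEMP1 and T/P for everything else**, with (P − K)/P as a conservative PfEMP1 estimate.

Support for this correction is limited, and the leftover PfEMP1 is inferred, so check your own cells. If K equals T, you need no correction. Both digested lines should reach a similar floor; brighter parental cells suggest incomplete digestion, resistant PfEMP1 or differences in other antigens. Confirm RIFIN and STEVOR survival by Western blot, with high-dose trypsin as a cleavage control and an intracellular protein to verify intact cells.

The correction fails for resistant variants, including some VAR2CSA types, and overstates PfEMP1 if digestion removes other targets.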